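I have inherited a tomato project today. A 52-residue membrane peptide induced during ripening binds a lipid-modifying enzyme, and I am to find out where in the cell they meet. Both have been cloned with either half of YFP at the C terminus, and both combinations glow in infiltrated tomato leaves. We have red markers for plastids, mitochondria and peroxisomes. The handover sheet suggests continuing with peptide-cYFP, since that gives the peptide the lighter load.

Before booking the confocal, I need to consider what the glow proves. The halves have joined, but the peptide may not have reached all its destinations. It weighs about 6 kDa, less than either cYFP (9 kDa) or nYFP (18 kDa). Either could cover a targeting signal, so two bright combinations could show different organelles. I cannot choose by weight.

Above all, I will image both combinations against all three markers, side by side. That means six mixes, plus negative and single-fluorophore controls.

I will infiltrate each of the three strains at OD600 0.1 and image live on day three. Then I will titrate, because expression level can add compartments or cause aggregation.

Each combination gets its own scores across three experiments: Pearson and thresholded Manders coefficients in about ten regions, with Costes randomization for significance. Time lapses will show whether puncta travel with a marker or merely brush past. YFP extending beyond an internal marker in a line profile would suggest the outer membrane.

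Our clones all occupy the same terminus, so I also need N-terminal versions, especially of the peptide. I will look for basic residues beside its transmembrane segment, and add ER and Golgi markers for unassigned signal.

Next I will image each protein alone, fused to intact YFP. A location seen only with the partner could mean recruitment, though reassembled YFP is effectively irreversible and can trap complexes.

If configurations disagree, I will report them all, then mutate the suspected signal with the tag on the opposite end. Losing the same compartment would support masking. I will seek confirmation by immunolocalizing untagged peptide, and exclude no organelle on one configuration.

The evidence for this hazard is narrow, and I do not know how common it is. Three extra mixes are a cheap first check.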